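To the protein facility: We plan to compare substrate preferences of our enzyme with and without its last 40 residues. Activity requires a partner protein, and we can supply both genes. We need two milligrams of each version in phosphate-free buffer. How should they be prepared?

Reply: You are shortening one member of an assembly. Parts often rely on their neighbours to stay in shape, so simplified preparations can understate function. Trimming sugar-chain tips from one antitrypsin variant, for instance, erases an inner sugar's benefit to protease binding, probably because it works by positioning those tips.

Your shortened enzyme might similarly lose activity for an indirect reason, leaving you no preferences to compare. Specifically, a truncation made alone can bind added partner yet stay inactive, while the co-expressed version works. The partner probably prevents aggregation from the outset. We don't know how common this is, and successful mixing with full-length enzyme wouldn't exclude it.

We will therefore co-express both versions with the partner, capture them through amino-terminal enzyme tags, and gel filter away aggregates. Match their concentrations, and add free partner until rates plateau before comparing substrates.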